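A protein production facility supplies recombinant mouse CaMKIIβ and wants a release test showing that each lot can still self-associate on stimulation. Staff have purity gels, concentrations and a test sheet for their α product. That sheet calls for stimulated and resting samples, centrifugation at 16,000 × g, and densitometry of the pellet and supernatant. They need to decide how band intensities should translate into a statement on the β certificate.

The product is β, whose clusters sediment slowly, probably through smaller size or looser packing. Suppose a fraction f clusters, and the spin collects clusters with efficiency e and free kinase with efficiency b. The pelleted fraction is fe + (1 − f)b, exceeding the resting background by f(e − b). At 16,000 × g, e is small, so good lots can fail. Raise it by spinning for 30 min at 100,000 × g and 4 °C, after removing existing aggregates from the stock at that force for 45 min. Resting samples supply b; confirm that they remain largely soluble.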